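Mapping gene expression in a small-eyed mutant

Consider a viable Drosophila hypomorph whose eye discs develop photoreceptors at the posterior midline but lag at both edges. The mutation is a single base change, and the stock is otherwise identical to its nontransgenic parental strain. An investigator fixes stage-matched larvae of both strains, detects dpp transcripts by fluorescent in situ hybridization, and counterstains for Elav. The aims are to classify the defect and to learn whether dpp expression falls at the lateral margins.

When expression is followed with a transgene such as dpp-lacZ, the reporter chromosome can aggravate a weak mutant, so the mutant must be compared with and without it. Here the probe meets endogenous transcripts in fixed tissue, and neither strain developed with a reporter. The ordinary comparison of two strains is therefore appropriate.

Read the midline photoreceptors as successful initiation and the lagging edges as a sign of impaired lateral reinitiation. Hybridize both strains together, measure signal above background in matching marginal regions, and compare them using one value per larva.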